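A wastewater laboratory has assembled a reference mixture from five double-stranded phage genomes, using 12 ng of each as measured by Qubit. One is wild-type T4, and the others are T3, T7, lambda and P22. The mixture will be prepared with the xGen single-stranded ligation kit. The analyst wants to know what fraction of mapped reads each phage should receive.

Reads follow true mass, since this chemistry recovers even T4's glucosylated, hydroxymethylated DNA fairly well, whereas multiple displacement amplification largely loses it. Qubit, however, apparently under-reads that DNA threefold. Write true mass as k × m, where m is the Qubit mass and k is about 3 for T4 and 1 otherwise. Normalizing gives:

share = k × m / Σ(k × m).

T4 thus gets 36/84, about 43% instead of 20%, and the others about 14% each. This thinly supported estimate may run high. Check k by dividing clean T4's absorbance-to-Qubit ratio by lambda's.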